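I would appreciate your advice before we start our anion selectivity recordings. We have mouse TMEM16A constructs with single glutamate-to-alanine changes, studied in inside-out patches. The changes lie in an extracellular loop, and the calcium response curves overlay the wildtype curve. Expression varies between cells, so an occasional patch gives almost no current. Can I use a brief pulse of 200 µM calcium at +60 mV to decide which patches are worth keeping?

Patch current reflects how many channels are present, how often they open and how much each conducts. When mutations cripple the calcium-binding site, a patch full of channels can look empty even in high calcium, and you need an activator that those mutations spare, such as millimolar cadmium. Your substitutions are extracellular and leave calcium sensitivity unchanged, so 200 µM is comfortably saturating. Go ahead with your pulse soon after excision, subtract the calcium-free baseline, and keep patches whose reversible current is large enough for measuring reversal potentials.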